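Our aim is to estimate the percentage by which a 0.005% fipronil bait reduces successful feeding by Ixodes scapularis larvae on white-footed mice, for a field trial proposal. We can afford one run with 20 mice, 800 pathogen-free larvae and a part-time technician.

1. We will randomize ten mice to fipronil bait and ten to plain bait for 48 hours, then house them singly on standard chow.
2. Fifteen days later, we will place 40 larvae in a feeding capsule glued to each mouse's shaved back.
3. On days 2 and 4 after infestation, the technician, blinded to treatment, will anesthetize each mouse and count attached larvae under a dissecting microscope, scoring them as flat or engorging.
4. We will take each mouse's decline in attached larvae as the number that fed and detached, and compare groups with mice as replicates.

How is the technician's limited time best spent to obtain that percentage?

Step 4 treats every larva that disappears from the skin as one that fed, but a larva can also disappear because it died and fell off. Can larvae also feed and leave without the count falling? They are under a millimetre long, so some could be missed on day 2, and others that attach late or come into view could replace those that departed. Poisoned larvae may well stay anchored by their barbed mouthparts. A treated mouse could therefore show no decline while several larvae fed successfully, and the bait would risk looking better than it is. Scoring engorgement would not fix this, since a swelling larva can still die in place.

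I would spend the technician's time collecting replete larvae instead. Keep each mouse in a wire cage over water, and have the technician, still blinded, search the water and capsule twice daily through day 4, continuing while live larvae are feeding. The percentage reduction is 100 times one minus the ratio of mean replete larvae per treated mouse to the control mean, with a confidence interval based on mice. Holding those larvae for about eight weeks takes little work and shows whether they also molt.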